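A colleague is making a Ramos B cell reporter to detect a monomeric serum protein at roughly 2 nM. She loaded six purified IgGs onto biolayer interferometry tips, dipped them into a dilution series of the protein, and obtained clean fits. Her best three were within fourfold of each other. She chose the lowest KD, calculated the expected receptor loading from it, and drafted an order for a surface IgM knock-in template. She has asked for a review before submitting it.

Test the candidates as surface IgM on Ramos cells, and order the template for whichever holds the most antigen near 2 nM. Interferometry, like SPR, has characterized the soluble antibody. Clean fits do not establish how that antibody will behave as a receptor, and a severalfold lead can disappear or reverse on cells. Neither a monomeric target nor matched expression rules this out, so the calculated loading also needs replacing with a measurement.

She should transduce each candidate, plus an irrelevant receptor, into Ramos cells lacking endogenous immunoglobulin. A fluorescent Fab will let her select the same thin slice of receptor expression in every sample without crosslinking anything.

Next she should titrate antigen carrying one biotin, starting below 2 nM and continuing to a plateau. If the culture serum contains a bovine counterpart, that deserves testing too. A second series should use unlabeled antigen, brief washes timed identically, and detection with an antibody to a separate epitope. Dividing each background-corrected signal by the corrected plateau gives the occupancy on which to choose.

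Because that value includes retention during washing, a chase will help her interpret it. She can load labeled antigen, flood the cells with unlabeled competitor, and fit signal = background + amplitude × exp(−koff × t). The half-life, 0.693/koff, is supporting evidence.

Finally, she should preload with low-nanomolar biotinylated antigen, add avidin, and look for calcium flux, with anti-IgM showing that the cells can respond. A large dose of free antigen is a poor substitute, since it may trigger a faster-releasing receptor preferentially. Transfer into a host is unnecessary for a line that will stay in culture.

Her original pick may still win. Reversals are thinly documented and unexplained, and membrane expression need not improve binding. These measurements will settle the matter for her panel before she pays for the knock-in.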